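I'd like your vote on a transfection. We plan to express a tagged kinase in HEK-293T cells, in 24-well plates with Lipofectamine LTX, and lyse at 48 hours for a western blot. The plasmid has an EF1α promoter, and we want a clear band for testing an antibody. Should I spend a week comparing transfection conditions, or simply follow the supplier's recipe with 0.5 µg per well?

Accepting a stock dose without trying less can leave you on the far side of a peak. When yeast gene arrays are expanded by nicking their flanks, for instance, two strong nicks can add fewer copies than an unequal pair, possibly because simultaneous breaks hinder repair.

Lipofection has its own example: PC-3 cultures give more expressing cells with 0.1 µg of plasmid than with 1 µg, at fixed lipid and without carrier. The probable explanation requires DNA sensors, which detect the surplus and set off defences that suppress expression.

Your cells are HEK-293T, which barely express the sensors cGAS and IFI16 or their partner STING, and which routinely express well at standard doses. There is little reason to expect that week to repay you. Follow the supplier's recipe, include an untransfected lane, and harvest as planned.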